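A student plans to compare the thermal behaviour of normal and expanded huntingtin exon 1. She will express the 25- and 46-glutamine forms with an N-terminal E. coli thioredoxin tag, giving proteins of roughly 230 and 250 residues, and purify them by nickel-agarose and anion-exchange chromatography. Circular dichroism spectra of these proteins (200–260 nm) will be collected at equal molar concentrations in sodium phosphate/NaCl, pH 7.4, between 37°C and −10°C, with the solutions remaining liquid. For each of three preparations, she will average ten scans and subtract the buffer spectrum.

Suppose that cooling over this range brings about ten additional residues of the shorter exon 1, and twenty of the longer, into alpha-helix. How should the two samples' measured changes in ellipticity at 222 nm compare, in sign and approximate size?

If her comparison came out wrong despite clean blanks and agreeing preparations, I would look first at the thioredoxin, because buffer subtraction leaves its signal in place. To rival the huntingtin change, it would need to gain or lose around ten helical residues, a substantial part of its helix content. But E. coli thioredoxin melts at around 85°C and should remain folded down to −10°C at this pH. It also contributes equally to both samples at equal molarity, so it cancels when she subtracts one cooling response from the other.

A subtler contribution is ordinary baseline drift. Cooling makes existing helices slightly more negative at 222 nm and disordered segments slightly more positive. These effects partly offset each other and are largely shared by the constructs. The remainder could be worth a few helical residues, enough to shift the ratio but unlikely to reverse the sign or ranking. A tag-only temperature series would help refine the numbers.

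The other candidate is aggregation of the 46-glutamine protein, which could recur in every preparation. However, she retains the solubilising tag, so substantial loss during a cooling run on fresh material is unlikely. Recovery of the starting spectrum on rewarming would be a useful check.

Both samples should therefore become more negative at 222 nm, with the longer protein changing about twice as much in raw millidegrees at the same path length. Per residue, the added helix is 10/230, or 4.3%, against 20/250, or 8%. Taking roughly −35,000 deg cm² dmol⁻¹ for full helix gives mean residue ellipticity changes of roughly −1,500 and −2,800, a ratio near 1.8. The tag dilutes those per-residue changes, but both should be readily measurable.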